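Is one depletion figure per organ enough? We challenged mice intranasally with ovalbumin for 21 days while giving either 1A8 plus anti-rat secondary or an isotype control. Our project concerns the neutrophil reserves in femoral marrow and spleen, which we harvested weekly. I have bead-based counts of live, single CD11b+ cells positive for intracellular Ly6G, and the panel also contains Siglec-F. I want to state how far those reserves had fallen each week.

A hasty total can misidentify which cells were lost when it combines two sizeable populations that respond differently. That is a concern in nasal mucosa, where weeks of anti-Ly6G plus secondary may lower Siglec-F+ neutrophils more steadily than Siglec-F− ones. Reports on this are mixed, so people sampling the nose should check by following both subsets at every harvest.

Your question, however, is about marrow and spleen. Siglec-F+ neutrophils are scarce in both, so your total already describes essentially one of those subsets, and dividing it would add little. A glance at Siglec-F in your isotype files will confirm that.

Go ahead with one figure per organ per week. Divide the mean absolute count in treated mice by the mean in that week's challenged controls, subtract the result from one, and multiply by 100. Give a confidence interval and plot the individual animals. Your intracellular stain already deals with injected antibody covering surface Ly6G. Describe the result as marrow and splenic depletion, which is what you set out to measure.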